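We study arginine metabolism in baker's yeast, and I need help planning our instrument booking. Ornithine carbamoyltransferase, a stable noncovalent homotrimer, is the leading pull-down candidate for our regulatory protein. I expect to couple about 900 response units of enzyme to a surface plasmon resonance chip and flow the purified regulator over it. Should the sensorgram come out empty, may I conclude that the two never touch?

No, an empty sensorgram would speak only for the intact trimer. Chip-bound commercial glutathione S-transferase shows no binding to truncated prostacyclin synthase, but binds it at micromolar concentrations or below after a short pH pulse cuts the immobilized signal in half. Your yeast enzyme may or may not act that way. If it does, your plan would discard a real partner, so book time to test a dissociated surface too.

Begin by amine-coupling the enzyme, with an unrelated dimer in the next channel. Try mild activation and keep loading low, since subunits can only wash away if they aren't themselves attached. Note both levels. Run the regulator at up to 25 µM and an unrelated protein in separate injections, leaving out acid regeneration.

If the regulator doesn't bind, expose both surfaces briefly to low pH and return to running buffer. You will have to work out the conditions. I would start with 30–60 seconds of 10 mM glycine at pH 3 and approach pH 2 only as needed.

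Now read the baseline. A trimer held by one subunit should retain a third, so 900 units should become about 300, while the control dimer should halve. If they don't, you have no answer yet. Revise the coupling or pulse and try again.

Once the levels are right, inject regulator at 0.1–1 µM, going up if needed, and give the unrelated protein the same series. Comparable binding by that protein, or by regulator to the control surface, indicates stickiness. No binding makes the hit a lower priority, although a bridging protein or an acid-damaged subunit could explain it.

A concentration-dependent response confined to your pair earns one more experiment. Make a monomeric variant, verify that it folds, and test it without a pulse. Leave the hit unconfirmed if it fails, as the mutation could have disturbed the contact. If it binds specifically, report direct binding of the monomer in vitro.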